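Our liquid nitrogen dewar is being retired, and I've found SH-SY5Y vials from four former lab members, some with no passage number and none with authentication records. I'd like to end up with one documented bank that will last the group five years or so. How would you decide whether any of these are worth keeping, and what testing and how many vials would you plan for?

I'd buy fresh cells from ATCC or ECACC, since authentication cannot reveal passage history and SH-SY5Y drifts in culture. Keep an old stock only if it is irreplaceable or needed to reproduce earlier work.

1. Quarantine anything you keep, never pool stocks, and require a matching STR profile and negative mycoplasma test.
2. Freeze 10 to 15 master vials within about three passages, at 1 to 2 million cells each.
3. Expand one into 40 to 50 working vials, repeating as needed. Monthly thaws use 60 over five years.
4. Test a thawed vial from each bank for recovery, STR identity, mycoplasma and differentiation.
5. Record source, passage, results and locations, and limit use to about ten passages after thawing.

Split the masters between two vapour-phase nitrogen stores in case one fails.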